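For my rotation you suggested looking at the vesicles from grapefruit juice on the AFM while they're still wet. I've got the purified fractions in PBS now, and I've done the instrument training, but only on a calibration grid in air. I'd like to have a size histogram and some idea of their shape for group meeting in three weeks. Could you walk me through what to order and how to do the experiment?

Image them in PBS on polylysine/glutaraldehyde mica, which anchors vesicles with moderate flattening. Order mica, mounting discs, 0.01% poly-L-lysine, glutaraldehyde and soft silicon nitride probes (about 0.1 N/m) today, and book liquid-cell training for this week.

1. Coat freshly cleaved mica with polylysine, then 0.2% glutaraldehyde (in a fume hood), for 30 minutes each, rinsing with PBS after both.
2. Apply 50 µL of vesicles for 30 minutes, trying 1:10 and 1:100 dilutions.
3. Rinse gently with filtered PBS, never letting them dry.
4. Scan 2 to 5 µm fields in tapping or PeakForce mode at minimal force, including a PBS-only control.
5. In week two, collect at least 200 particles across three discs.
6. In week three, use Gwyddion (free) to measure height H and tip-corrected width D. Plot (D²H)^(1/3) for size and H/D for immobilized shape.

Expect domes, since adhesion flattens vesicles and the tip widens them. If they burst, dilute the polylysine tenfold; if few stick, load more for longer. Check sizes against light scattering, since the surface can lose large vesicles.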